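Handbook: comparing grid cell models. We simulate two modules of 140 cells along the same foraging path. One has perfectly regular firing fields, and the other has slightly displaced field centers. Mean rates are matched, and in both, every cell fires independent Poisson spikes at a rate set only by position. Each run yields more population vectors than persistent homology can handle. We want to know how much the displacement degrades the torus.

Most people would first sample time points at random, and here that is right.

1. Check what drives firing. Random sampling skews comparisons between recordings and Poisson models, probably because shared oscillations make the recordings' most active moments their most reliable. Both of these modules are position-driven Poisson populations, so that difference is absent.
2. Draw 15,000 random movement vectors from each, since this suits both.
3. Reduce them identically and compare H1 and H2 barcodes, so that differences reflect displacement.
4. Repeat with about 20 seeds to measure chance variation.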